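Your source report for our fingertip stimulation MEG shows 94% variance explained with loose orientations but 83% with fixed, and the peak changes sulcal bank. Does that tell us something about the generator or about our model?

Mostly it tells you about the model. Loose orientations give each location three components instead of one, so a better fit is expected, partly from fitting noise. The bank change is also weak evidence, because opposing banks are millimetres apart with nearly opposite normals, and a sign reversal lets either produce much the same field.

I'd consider these causes, likeliest first.

1. Coregistration error or head movement may have misaligned the anatomy. A few millimetres can make a fixed model choose the wrong patch for its better orientation. Check the fiducials, head shape fit and movement record, then realign and recompute the gain matrix.

2. The fixed orientations may be wrong. Orientation changes quickly around the central sulcus, so correct any segmentation errors there. Cortical columns also need not cross the white surface perpendicularly, so with clean data and little movement, try link vectors, which join each white vertex to its pial partner. Recompute the gain matrix and compare model evidence to see whether they help. A denser mesh or patch-averaged normals may help if the mesh is very coarse, but on a white surface of about 30,000 vertices, refining the normals turns them too little to expect a better fit.

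3. The time window may contain several generators. Later responses recruit areas 1, 2 and S2, which the two models can weight differently. Restrict the fit to the rising edge of the first component, which peaks at about 20 to 25 ms for electrical stimulation or 40 to 50 ms for taps.

The quickest test is to fit one freely oriented dipole to that early response and compare its direction with nearby surface normals and link vectors. A good fit with a mismatch to the posterior bank points to geometry, while a structured residual suggests additional sources. Then repeat both inversions with matched noise covariance, depth weighting and regularisation, perturbing the coregistration by 2 to 3 mm and a couple of degrees. If the peak swaps banks under those shifts, or between odd and even trials, the data don't resolve the bank.

Physiologically, the best bet for the early response is area 3b on the posterior bank. If the ambiguity remains, use a loose constraint of about 0.2, report a central sulcus source consistent with 3b, and include the fixed result as a sensitivity analysis.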